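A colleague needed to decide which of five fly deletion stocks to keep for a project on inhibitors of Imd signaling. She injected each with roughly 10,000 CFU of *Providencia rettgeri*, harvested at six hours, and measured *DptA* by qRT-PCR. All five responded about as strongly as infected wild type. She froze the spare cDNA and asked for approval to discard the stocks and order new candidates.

Keep the stocks for now. At this dose and time, Diptericins can look normal even when an Imd inhibitor is missing. Rerun the cDNA for *Attacin D*, which depends only on Imd here and can climb higher, and rank the stocks by 2^(−ΔΔCt) against infected wild type. Do not cull on *Defensin* either, since with this particular bacterium it also takes Toll input, which can hide repressors of Relish-only transcription. Results vary between labs, so before discarding anything, check that your readout detects excess activation in an infected *pirk* mutant.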